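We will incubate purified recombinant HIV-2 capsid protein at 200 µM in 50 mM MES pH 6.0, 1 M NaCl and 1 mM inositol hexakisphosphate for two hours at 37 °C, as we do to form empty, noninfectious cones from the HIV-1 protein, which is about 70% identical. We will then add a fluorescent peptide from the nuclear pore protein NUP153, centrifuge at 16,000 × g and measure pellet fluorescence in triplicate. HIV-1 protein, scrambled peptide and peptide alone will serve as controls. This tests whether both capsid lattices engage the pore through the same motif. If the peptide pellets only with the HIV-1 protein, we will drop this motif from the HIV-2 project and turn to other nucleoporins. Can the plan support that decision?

Peptide will reach the pellet only if it binds capsid and that capsid has formed something large enough to sediment, so both steps matter to your decision.

For binding, 200 µM protein is a useful amount. If half assembles and the dissociation constant is, say, 100 µM, about half of a trace peptide would pellet. Even tenfold weaker binding would bring down roughly 10%. High salt could alter the affinity, but the NUP153 phenylalanine-glycine contact is largely hydrophobic, and HIV-1 will show whether that type of contact survives the buffer. Your scrambled and peptide-only controls cover general stickiness, trapped liquid and peptide precipitation.

That estimate assumes the HIV-2 protein assembles, though. Free capsid protein and isolated hexamers stay in solution at 16,000 × g, along with any peptide bound to them. Assembly has a threshold concentration and a nucleation rate that depend steeply on weak contacts between subunits. At 70% identity, about 70 residues differ, and even one substitution can greatly change capsid assembly. Inositol hexakisphosphate is in roughly thirtyfold excess over potential hexamers, so it will not run out, but that does not ensure that HIV-2 assembles within two hours in a buffer chosen for HIV-1.

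If only 2% assembled, and the soluble protein competed for peptide, pellet fluorescence could fall to background with the binding site fully intact. Every control would still behave perfectly, and the triplicates would agree, because none of them measures HIV-2 lattice. You would then discard the motif because of an assembly failure.

The plan therefore cannot yet support dropping it. Run the assay with two additions. First, put the pellets and supernatants on a stained gel, so that you can compare fluorescence at similar amounts of pelleted capsid. Second, examine the HIV-2 material by negative-stain electron microscopy, since amorphous aggregate also pellets. If lattice is scarce, the assembly conditions need work before binding can be judged. Turn to other nucleoporins only if plentiful, ordered HIV-2 lattice fails to bring down the peptide.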